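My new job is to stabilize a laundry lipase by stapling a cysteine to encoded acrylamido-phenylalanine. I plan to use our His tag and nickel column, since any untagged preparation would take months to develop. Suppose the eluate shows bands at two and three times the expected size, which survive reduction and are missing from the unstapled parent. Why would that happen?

Surviving reduction argues against disulfides. An unreacted electrophile on one chain can capture a free cysteine on another, which could give these bands. Limited evidence from stapled myoglobin shows that tagged nickel purification can increase oligomers. Nobody knows why, though the tag or the higher pH might contribute. For my lipase, that route is only a suspect, so I need to test it before blaming the site. I will try ion exchange on the tagged enzyme, repeat the gel, and remove the tag if the bands remain.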